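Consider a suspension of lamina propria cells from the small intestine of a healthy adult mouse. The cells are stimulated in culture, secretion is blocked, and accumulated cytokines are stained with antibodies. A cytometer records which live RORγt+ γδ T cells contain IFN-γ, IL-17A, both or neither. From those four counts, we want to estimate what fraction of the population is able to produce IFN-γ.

The telling detail is RORγt. It marks type 3 cells, which characteristically respond to IL-23, and that matters because a cell is counted only if it answers the stimulus supplied.

Let N be the number of live RORγt+ γδ T cells. Under a given stimulus, D cells stain for both cytokines and S stain for IFN-γ alone. If B is the percentage positive with monensin alone, then

Inducible IFN-γ (%) = 100 × (D + S) / N − B.

Capable cells that stay silent remain in N but vanish from the numerator. With PMA/ionomycin or anti-CD3 alone, D and S are both near zero. After priming, S/N is similar with IL-12 or IL-23, but D/N is larger with IL-23. It follows that IL-12 lowers the total and inflates the single producers' share, S/(D + S). Background subtraction cannot restore the missing cells, so we must prime with IL-23. A plausible reason is that these cells gain Tbet while retaining the IL-23 receptor.

In practice, culture them in complete medium at 37°C with 40 ng/mL mouse IL-23 for 3 hours, leaving secretion unblocked. Then add 50 ng/mL PMA, 750 ng/mL ionomycin and monensin as 1 µL/mL GolgiStop for 3.5 hours more. All concentrations are final. Wash in cold PBS, stain for viability and surface markers, and stain intracellularly for RORγt and both cytokines. Report D/N and S/N with the stimulus.

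The controls follow from the same reasoning. A monensin-only well supplies B, and an unprimed PMA/ionomycin/monensin well shows what priming adds. The response needs active IL-23 and Tbet, so check both before accepting a zero.

The size of the gap between cytokines is not well established. Estimate it with a paired well primed with 20 ng/mL IL-12 on the same schedule.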